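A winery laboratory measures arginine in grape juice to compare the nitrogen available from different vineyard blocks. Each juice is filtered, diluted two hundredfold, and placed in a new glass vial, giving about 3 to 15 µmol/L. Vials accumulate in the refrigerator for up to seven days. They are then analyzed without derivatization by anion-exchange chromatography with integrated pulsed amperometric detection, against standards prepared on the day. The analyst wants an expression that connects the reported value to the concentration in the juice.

Begin with what the integrator counts. Arginine is barely retained, so its peak includes other detectable substances that elute early. Unwashed glass supplies one, probably from its surface, and the juice may supply others. Expressed as arginine, the signal is approximately

S = C + b(t) + m,

where C is the true in-vial concentration, b(t) is the vial contribution after time t, and m is the matrix interference. Adsorption would make the vial term negative, but the net effect of unwashed glass is positive and increases with storage.

Standards in fresh glass contain only b(0). Calibration can therefore absorb that much at best, leaving b(t) − b(0). With dilution factor D, the uncorrected juice result is D × S, so the vial error is multiplied by 200 here.

For pure water, C and m are zero, so S = b(t). This gives the essential test: inject water from each vial type, fresh and after seven refrigerated days, and convert the peak to apparent arginine. Expect roughly half a µmol/L fresh and two or three after a week. The evidence for those sizes is limited, so use your own values.

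Dividing by C gives a bias of about 100 × b/C percent. Requiring less than 5% gives C > 20b. If b is 2 µmol/L, C must exceed 40 µmol/L, beyond a typical working range of 1.5–30 µmol/L. The remedy is therefore to shrink b.

Use polypropylene throughout, checking for its slight negative signal. If glass is unavoidable, soak it in detergent for 12 hours, rinse thoroughly with pure water, and dry at 80 °C. Test it after storage too, since washing is only known to help fresh blanks.

Next, dilute into your verified range, fit a quadratic calibration, and repeat standards regularly as the electrode ages. Run juice alone and spiked at three levels, aiming for 90–110% recovery.

Finally, m cancels when spiked and unspiked results are subtracted, so good recovery cannot exclude it. Check it independently by reversed-phase chromatography with charged aerosol detection, on juice diluted to stay above 10 µmol/L. Once b and m are negligible, the juice concentration is D × S.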